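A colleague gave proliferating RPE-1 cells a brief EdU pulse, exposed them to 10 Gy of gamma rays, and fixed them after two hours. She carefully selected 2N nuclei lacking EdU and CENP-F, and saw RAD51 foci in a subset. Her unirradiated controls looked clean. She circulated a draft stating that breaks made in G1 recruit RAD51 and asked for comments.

Her scoring is sound, but it establishes phase only at fixation. Cells irradiated in G2 or mitosis can divide despite this dose, and their damaged daughters pass every one of her filters, including EdU. She should repeat the sham and irradiated cultures with vehicle or nocodazole, starting at 50 ng/mL, from one hour before exposure until fixation. After confirming that division has stopped and excluding mitotic and 4N cells, she should compare the sham-subtracted G1 responses. Persistence would support her draft. Loss, with S/G2 foci intact, would point to damage carried through division.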